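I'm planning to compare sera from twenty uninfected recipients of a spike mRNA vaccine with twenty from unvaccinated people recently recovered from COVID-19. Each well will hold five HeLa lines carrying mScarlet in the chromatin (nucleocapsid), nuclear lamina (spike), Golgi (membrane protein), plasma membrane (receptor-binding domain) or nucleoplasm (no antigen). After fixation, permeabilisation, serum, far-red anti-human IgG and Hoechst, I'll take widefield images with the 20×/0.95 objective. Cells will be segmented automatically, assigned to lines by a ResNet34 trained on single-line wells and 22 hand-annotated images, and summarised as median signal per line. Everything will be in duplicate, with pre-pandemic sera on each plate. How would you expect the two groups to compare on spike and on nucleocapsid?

Both groups should be spike-positive, with recently vaccinated people probably higher and convalescents more variable. Nucleocapsid should separate them, with most convalescents positive and vaccinees at pre-pandemic background, because the vaccine encodes only spike.

Could the classifier swap the three nuclear lines and put spike signal under nucleocapsid? A lamina rim, textured chromatin and smooth nucleoplasm should be distinguishable at 0.95 NA, and single-line wells give it reliable training labels. Some dividing or blurred cells will be misassigned, but wrong cells would have to approach half of a class to drag its median from negative to positive. Occasional errors will barely move it, so I'd expect a clear nucleocapsid split.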